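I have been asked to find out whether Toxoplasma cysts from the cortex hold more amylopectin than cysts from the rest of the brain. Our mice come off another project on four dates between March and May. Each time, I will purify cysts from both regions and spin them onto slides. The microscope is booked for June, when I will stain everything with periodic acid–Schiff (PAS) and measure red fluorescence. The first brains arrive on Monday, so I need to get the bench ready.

These slides will wait for months, so Monday's fixative matters most. My instinct is methanol at −20 °C, to stop the polysaccharide washing out. But that habit comes from soluble glycogen, and amylopectin granules are insoluble in water. Fixing and storing cysts in methanol actually dims their PAS fluorescence. A regional trend might survive, but both regions would look poorer in amylopectin at fixed thresholds.

I will therefore fix every slide for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then keep it in PBS at 4 °C. I won't move fixed slides into methanol either, since that combination is untested.

There is no established shelf life in buffer. I can split the March preparation, stain part promptly and part in June, and compare them at identical settings.

In June, I will wash the slides, give them 5 minutes in 0.5% periodic acid and 10 minutes in 1:10 Schiff reagent in darkness, and rinse ten times. About 30 random cysts per group, imaged at one nonsaturating exposure, will give me the comparison.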